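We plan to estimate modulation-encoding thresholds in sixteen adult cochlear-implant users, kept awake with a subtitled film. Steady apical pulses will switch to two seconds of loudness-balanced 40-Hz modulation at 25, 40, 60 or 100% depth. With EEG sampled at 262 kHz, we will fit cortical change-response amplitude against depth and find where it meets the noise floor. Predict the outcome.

**Model answer.** Sleep is the familiar threat to cortical recordings, but these listeners will be kept awake. The subtler issue is that success is defined by an event beyond the activity of interest. When a signal has additional prerequisites, genuine activity can go unrecorded. Thus a weak phosphate transporter can work without making yeast grow, probably because growth requires it to satisfy the cell's whole demand.

Here encoding corresponds to transport, and the change response to growth. The likeness is only logical, since the auditory cause is unknown, but the change response usually disappears below full depth while modulation remains encoded. Expect responses in most listeners at 100% and in few elsewhere. The fits will give inflated or indeterminate thresholds, wrongly suggesting poor sensitivity.

The 40-Hz steady-state response in the modulated part of the same trials should be tested instead, as it often survives even at 25%. Because implant artifact has the same frequency, use the opposite mastoid against Cz and interpolate across each pulse before filtering. Record five minutes each at 34, 37, 40 and 43 Hz at full depth, and regress unwrapped phase lag in degrees on frequency. Where slope/360 gives a neural latency of 0.03–0.05 seconds, test about 200 segments per depth and report the shallowest significant depth as an upper bound.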